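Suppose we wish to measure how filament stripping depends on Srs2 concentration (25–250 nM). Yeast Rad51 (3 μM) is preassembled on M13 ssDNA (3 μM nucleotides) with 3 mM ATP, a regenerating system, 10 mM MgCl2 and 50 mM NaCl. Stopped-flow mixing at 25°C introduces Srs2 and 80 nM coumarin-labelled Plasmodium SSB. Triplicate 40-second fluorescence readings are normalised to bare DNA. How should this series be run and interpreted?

Your reporter first needs enough capacity. At roughly 60 nucleotides per tetramer, the DNA offers about 50 nM sites, so 80 nM suffices, provided that means tetramer and these are final concentrations.

Such a tight binder might displace Rad51 itself. However, it needs a long exposed stretch, and with ATP regenerated, 10 mM magnesium and threefold excess Rad51 over its sites, gaps should be scarce. Invasion would have to occur within tens of seconds to compete with Srs2, and is more likely to give a slow drift. Conversely, spare Rad51 could rebind behind Srs2, but rapid SSB capture should largely outcompete renucleation.

Run the series as planned, for example at 25, 50, 100, 150 and 250 nM, with matched buffer and ATP in both syringes. Include a zero-Srs2 trace, and scale the signal between intact filament and bare DNA with the same reporter. Take the early slope after any lag, subtract the zero-Srs2 slope and plot it against concentration. Expect faster rises with more Srs2, possibly levelling off, and don't rescale unfinished traces to their 40-second values. The slopes measure net Rad51 clearance across the DNA population, rather than the speed of an individual motor.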